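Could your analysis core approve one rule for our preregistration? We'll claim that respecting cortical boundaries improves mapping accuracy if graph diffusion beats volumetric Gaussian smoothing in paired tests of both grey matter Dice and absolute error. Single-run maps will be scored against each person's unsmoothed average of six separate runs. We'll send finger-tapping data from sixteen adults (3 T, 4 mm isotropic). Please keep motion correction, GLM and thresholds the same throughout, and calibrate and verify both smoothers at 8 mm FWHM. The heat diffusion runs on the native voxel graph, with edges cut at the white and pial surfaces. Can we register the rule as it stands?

The claim credits anatomical boundaries, so I need to see what else changes between the two smoothers. Motion correction, GLM and thresholds are fixed, pairing handles differences between people, and separate reference runs prevent shared noise from inflating agreement. Verifying both at 8 mm rules out a simple mismatch in overall width.

It doesn't make their weights equivalent, however. Eight millimetres is only two voxels here, and at that scale diffusion on a lattice has a different centre and tails from a sampled Gaussian. More seriously, cortex is roughly 2 to 4 mm thick, no thicker than one voxel. Cutting edges at both surfaces can leave grey matter voxels with few neighbours, or none. An isolated voxel stays unsmoothed however long diffusion runs, and a small island can only average within itself. An overall 8 mm calibration could thus combine barely smoothed patches with heavily smoothed ones.

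Would the scores notice? The reference is unsmoothed, so it retains sharp peaks and each person's reproducible voxel pattern. Finger tapping gives strong responses, for which blurring can cost more accuracy than noise reduction gains. A method that leaves more of each voxel's own signal in place could improve both Dice and absolute error, whether or not its cuts follow the cortex. Requiring both measures offers little protection, since they share that preference. Boundaries might truly help by preventing mixing with white matter and fluid, but this comparison cannot separate that benefit from simply mixing less.

An uncut graph would control for kernel shape but miss the fragmentation. The more useful comparator is the same diffusion with cuts placed without regard to anatomy, matched for grey matter connectivity and retained self-weight, and calibrated to the same width. It needs no new scans.

I would not register the rule as it stands, and would add that comparator. If anatomical cuts beat both it and the Gaussian on both measures, claim that respecting boundaries helps. If they beat only the Gaussian, report better agreement for this smoother without attributing it to anatomy.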